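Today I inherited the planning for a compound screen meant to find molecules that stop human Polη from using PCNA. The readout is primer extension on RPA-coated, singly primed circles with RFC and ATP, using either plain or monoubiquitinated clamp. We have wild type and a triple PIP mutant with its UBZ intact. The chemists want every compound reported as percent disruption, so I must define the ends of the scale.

My first thought was to call the no-PCNA signal complete disruption, but that endpoint is too high. Polη without working PIP boxes extends less with either clamp than without one, probably because loading obstructs the primer end. Ubiquitin will not rescue it, as UBZ stimulation requires a PIP box. A compound blocking all three boxes could therefore push extension below basal, and I might discard it as a catalytic inhibitor.

I will define R as the fraction of primers beyond a set length with clamp, divided by the fraction without clamp, matching protein and compound. For each clamp, percent disruption will be 100 × (R for untreated wild type − R for treated wild type) / (R for untreated wild type − R for the triple mutant).

First I must confirm normal basal activity for the mutant, its R below one, and wild-type R above one. No-PCNA reactions will reveal true catalytic inhibition, and hits will need a separate loading check. The evidence is only qualitative, and a compound may not mimic mutations, so I will measure the endpoints in replicate at fixed protein ratios.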